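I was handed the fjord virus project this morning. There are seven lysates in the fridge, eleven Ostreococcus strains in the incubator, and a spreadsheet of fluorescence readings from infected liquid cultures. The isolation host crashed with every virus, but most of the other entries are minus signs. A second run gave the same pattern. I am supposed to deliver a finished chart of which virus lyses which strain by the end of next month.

What do those minus signs tell me? They mean only that nothing collapsed in liquid. The same pairs might clear in soft agarose. On the tougher strains I could be missing around half of what plates would show, though that estimate is too thinly supported to adjust my chart with. The repeat run shares the blind spot, and the isolation host would probably lyse either way.

So my main job is to run all 77 pairs in both formats, from the same starters and lysates, under the same light and temperature. I can't simply switch to plates, since an occasional pair lyses only in liquid. I'll include our reference viruses too, because their old scores may have shifted.

For lawns, I'll mix exponential cells into medium with 0.15% agarose and place two 3 µl spots per lysate. A week later I'll score them as strong, small or turbid, or absent. Any strain that won't form a lawn gets several doses in liquid and a liquid-only conclusion.

The flasks need about 10^6 cells and 10^7 particles per ml. I'll plot infected over control fluorescence for about fifteen days, watching for late declines and for crashes followed by recovery.

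I also need particle counts from every culture, including green ones, to get ln(final concentration / initial concentration). I'll verify rises by titrating on the isolation host against a cell-free control.

Wherever flask and lawn disagree, I'll repeat with a dilution series. Neat lysate might clear cells without replicating, so I want to see individual plaques at high dilution.

My chart will show plate lysis, liquid lysis and virus production separately. Repeatable mismatches will read "assay-dependent", and double negatives "no detected lysis". I won't claim a mechanism, since growth conditions, dose and visibility all differ between the assays.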